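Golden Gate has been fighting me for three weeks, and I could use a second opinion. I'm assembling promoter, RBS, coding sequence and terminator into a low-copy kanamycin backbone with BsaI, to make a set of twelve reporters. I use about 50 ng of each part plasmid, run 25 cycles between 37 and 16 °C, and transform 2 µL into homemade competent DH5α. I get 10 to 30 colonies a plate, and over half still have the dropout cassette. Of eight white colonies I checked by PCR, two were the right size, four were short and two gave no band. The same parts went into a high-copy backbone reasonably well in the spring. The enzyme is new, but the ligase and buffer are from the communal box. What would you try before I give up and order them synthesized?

My first bet is the communal ligase buffer, whose ATP and DTT deteriorate with repeated thawing. Poor ligation would leave you with few colonies, dominated by uncut backbone and rare misassemblies. Get fresh T4 ligase and buffer, dissolve any precipitate, and freeze the buffer in single-use aliquots.

Next I'd suspect the backbone, since the parts worked in spring. Low-copy preps often carry genomic DNA and salts, so you may be adding less vector than you think and inhibiting BsaI. Column-clean it, quantify by fluorescence, and check that BsaI releases the dropout completely. Whole-plasmid sequencing will reveal wrong overhangs or an extra site.

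The third possibility is that your cells are too weak for a five-piece assembly. Transform 100 pg of pUC19, and if you get below about 10⁷ colonies per µg, use commercial cells.

For the next attempt, use 25 fmol of backbone and 50 fmol of each part (about 100 ng for a 3 kb plasmid) in 20 µL of 1× ligase buffer, with 20 units of BsaI and 400 cohesive-end units of ligase. Run 30 cycles of five minutes each at 37 and 16 °C, then ten minutes at 60 °C, which favours cutting over ligation and reduces dropout background. Transform 5 µL into 50 µL of cells, recover for a full hour in SOC, and plate everything.

Try just one reporter, in both backbones, with old and fresh ligation reagents. If fresh reagents improve both, you have your answer. If only the low-copy assembly fails, it's the backbone. Sequence two short clones too, since a repeated wrong junction points to an overhang problem.

I wouldn't order them yet. Sequence your two right-sized clones, which may already be finished reporters. If the next round fails, PCR-amplify the backbone without the dropout, adding BsaI sites, then treat with DpnI and purify it for assembly. If that fails too, synthesis is worth the money.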